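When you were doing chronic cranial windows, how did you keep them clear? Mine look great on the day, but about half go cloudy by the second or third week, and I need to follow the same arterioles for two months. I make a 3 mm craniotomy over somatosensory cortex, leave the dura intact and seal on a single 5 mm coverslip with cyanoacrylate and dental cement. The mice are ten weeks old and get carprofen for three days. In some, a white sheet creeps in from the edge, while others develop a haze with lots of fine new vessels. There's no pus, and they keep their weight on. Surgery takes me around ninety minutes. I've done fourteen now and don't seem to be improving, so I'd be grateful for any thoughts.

I haven't done surgery myself, but my best bet is the gap beneath your coverslip. A 5 mm glass rests on the skull, leaving room for regrowth. The white sheet is probably bone or fibrous tissue, and the vascular haze is inflamed, thickening dura.

I'd make these changes, in order:

- Fill the gap with a glass plug. Bond one or two 3 mm No. 1 coverslips to the 5 mm one with UV optical adhesive. Fit it snugly, touching the dura without blanching vessels.
- Minimise dural irritation. Drill in short bursts with frequent saline cooling, soak the flap before lifting, and let all bleeding stop under wet gelatin sponge. Keep cyanoacrylate off the dura.
- Ask your vet about dexamethasone, commonly 2 mg/kg before surgery, to reduce swelling. Combining it with carprofen raises the risk of gut injury.

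Examine a few failed windows post mortem. A hard sheet continuous with the skull suggests poor fit, while a soft vascular membrane points to irritation. Ninety minutes is reasonable, so don't rush.

Allow two to three weeks before baseline imaging, since mild haze often clears. Choose central arterioles, photograph them weekly and prepare about a third more mice than you need.

If plugs still cloud, try a polished, reinforced thinned-skull window, which sacrifices depth but suits surface arterioles for months.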